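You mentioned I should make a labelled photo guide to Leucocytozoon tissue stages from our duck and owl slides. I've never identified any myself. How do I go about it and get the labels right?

Build it from confirmed examples, and have an avian parasitologist or pathologist check the labels before anyone uses it.

1. Study Valkiūnas's Avian Malaria Parasites and Other Haemosporidia, plus recent papers showing parasites confirmed by in situ hybridization.
2. Choose well-preserved birds with PCR results, ideally single infections. Keep ducks and owls separate, as their parasites differ.
3. Search liver and kidney for meronts, usually tens of micrometres across, and spleen, heart, lung and brain for megalomeronts, often over 100 µm.
4. Look for cytomeres (packets of developing merozoites) and, in megalomeronts, a central body (the enlarged host nucleus). If that is missing, check neighbouring sections. Haemoproteus megalomeronts lack one, as do ordinary meronts packed inside a vessel, a possible mimic in owls especially. A cellular lining, red cells inside, branches and smooth muscle actin staining together support a vessel. If unsure, write "stage undetermined".
5. Photograph with 10x, 40x and 100x oil objectives, adding scale bars and recording bird, organ, stain and slide position.
6. Label each as confirmed, probable or unidentified, with the evidence. A positive bird does not prove a particular structure's identity, so send doubtful examples for hybridization, which confirms genus but not stage.
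7. Include lookalikes, especially Haemoproteus, Plasmodium, Sarcocystis, nuclear debris and gametocytes within vessels.

Start with the ducks, since Leucocytozoon simondi is well illustrated, and send your reviewer the first ten images to catch mistakes early. Don't worry if the owls show no megalomeronts, as not every species produces them.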